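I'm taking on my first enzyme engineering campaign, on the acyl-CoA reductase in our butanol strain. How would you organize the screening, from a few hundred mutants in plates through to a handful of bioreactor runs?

I'd build a funnel that ranks mutants mainly by butanol production in your own host, and validate the plate assay first. Run a whole plate of the parent and aim for a coefficient of variation below about 15%, or modest improvements will disappear in the noise.

- Screen all mutants in duplicate in sealed 96-deep-well plates, with 0.5 to 1 mL cultures for 24 to 48 hours. Scatter six parent wells and two inactive controls across each plate, and measure OD and butanol by GC.
- Sequence the top 20 to 30, move them into fresh host to exclude background mutations, and retest in quadruplicate.
- Take the best eight into triplicate serum bottles. Follow glucose, butanol, ethanol, acetate and butyrate, and check soluble expression.
- Run two or three finalists against the parent in duplicate bioreactors, comparing titer, rate, yield and growth.

Also carry along a few mutants that merely match the parent's titer and growth, measure their kinetics, and consider the slowest for one bioreactor slot. At bioreactor flux, a fast reductase may make toxic butyraldehyde faster than it is cleared, so a slower one could win, though only the run will tell.

Watch the butanol to ethanol ratio throughout, since many of these reductases also accept acetyl-CoA. Sample before glucose runs out, and chill plates before opening to limit evaporation.

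If GC time is scarce, prescreen lysates for butyryl-CoA-dependent NAD(P)H oxidation at 340 nm, but only to drop inactive mutants, since this predicts production less reliably.

Before building the library, try the parent enzyme at three expression levels. If butanol barely responds, screen at low expression, where the enzyme is more likely to limit production.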